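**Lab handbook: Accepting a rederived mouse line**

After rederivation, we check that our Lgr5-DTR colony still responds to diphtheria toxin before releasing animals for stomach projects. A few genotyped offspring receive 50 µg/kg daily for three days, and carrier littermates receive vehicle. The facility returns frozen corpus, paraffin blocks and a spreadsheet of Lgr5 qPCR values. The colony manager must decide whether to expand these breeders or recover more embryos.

Each value in that spreadsheet arises from two quantities multiplied together: the number of expressing cells and the transcripts in each. As chief cells die, the stroma makes more R-spondin 3 (Rspo3), which apparently raises Lgr5 in surviving gland and isthmus cells. Over three days, this can cancel the entire drop. A fully responsive colony can therefore return control-level Lgr5.

1. **Collect tissue about 24 hours after the final injection.** Chief cell markers start returning by day three, and recovery can finish within a week.
2. **Base acceptance on immunofluorescence for gastric intrinsic factor (GIF).** This choice matters most, because GIF marks the cells being removed. Lgr5 in situ hybridization is no substitute, since survivors also give signal.
3. **Costain with GSII lectin and Ki67.** Tally GIF+GSII+ cells separately, as they may be transitional or regenerating.
4. **Count GIF+ cells per vertically sectioned gland in matched corpus regions.** Oblique cuts and regional differences distort counts.
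5. **Calculate each mouse's depletion as 1 − (GIF+ cells per gland ÷ vehicle mean).** Accept near-complete basal loss, provided controls retain their cells. No cutoff is validated, so start at 80–90% and refine it in a pilot.
6. **Confirm histologically that chief cells are missing.** A living cell can lose a marker. Increased neighboring Ki67, lower Gif mRNA and higher Rspo3 mRNA add support.
7. **Investigate the line or dosing if the GIF+ compartment remains intact.** Flat Lgr5 alone never justifies discarding breeders.

The evidence is limited, and results vary among labs. Check the pattern in our colony by following Lgr5 and GIF together over time, and repeat that check with a suitable marker for any new schedule, organ or injury.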